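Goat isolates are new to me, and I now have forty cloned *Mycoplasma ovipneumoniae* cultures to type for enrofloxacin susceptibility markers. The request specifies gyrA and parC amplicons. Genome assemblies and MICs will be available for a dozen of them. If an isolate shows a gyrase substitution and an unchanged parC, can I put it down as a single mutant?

My read will describe only the template that amplifies. In Japanese *M. bovirhinis*, sequencing gyrA and parC misses about half of the double mutants, because their Ser80 change lies only in a divergent homolog, parC′. With a GyrA Ser83 change, it goes with high enrofloxacin MICs.

That is known in a different species, so I shouldn't assume my goat isolates have the gene. Searching the assemblies costs very little, though. I'll run a translated search with ParC and ParC′, loose enough to catch divergent copies, and set aside the hits that are simply GyrA. Any isolate with a high MIC and only a gyrase change gets my attention first.

An extra copy would need its own primers, and I would compare its Ser80 equivalent with the MICs before predicting from it. My working expectation is one parC per genome. On that result, I'll run the two requested amplicons on all forty and record those with only the gyrase substitution as single mutants.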